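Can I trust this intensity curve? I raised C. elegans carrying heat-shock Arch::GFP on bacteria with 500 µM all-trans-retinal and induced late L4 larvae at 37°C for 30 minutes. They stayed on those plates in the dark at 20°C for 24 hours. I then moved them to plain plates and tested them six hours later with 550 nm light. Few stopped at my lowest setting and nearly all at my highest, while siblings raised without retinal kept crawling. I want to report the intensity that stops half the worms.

Yes, you can analyze it as an ordinary intensity-response curve.

Moving worms to plain plates causes trouble when it happens at heat shock or within the first few hours. Free retinal seems to become insufficient in about 6 hours, and induced Arch needs about 12 to reach full activity, so the protein ends up largely unloaded. Your worms, however, ate retinal for 24 hours after induction, while Arch was accumulating. Once bound, it supports responses for at least another day. Six hours on plain food is well within that period, and you have no reason to refeed or repeat.

Proceed in the usual way.

1. Measure the light power at the position of the worms for each setting.
2. Divide by the illuminated area. For a circular spot, the area is π times the radius squared, so 10 mW over a spot of radius 1 mm gives about 3.2 mW/mm². Take care here, because using the diameter by mistake makes the answer four times too low.
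3. Apply one definition of stopping to every recording, and calculate the number stopped divided by the number tested at each intensity.
4. Plot the siblings without retinal alongside them. Their continued crawling argues against light or heating alone as the cause.
5. Fit a binomial logistic regression, logit(p) = a + b × ln(I), where p is the probability of stopping and I is intensity. The intensity that stops half is exp(−a/b).
6. Give a confidence interval, accounting for repeated measurements if the same animals saw several settings.
7. State the stage, temperature, retinal schedule and time since induction with your result.

A midpoint of roughly 2–5 mW/mm² would be unsurprising. That range has limited support and expression differs between lines, so report your own value, and check the spot measurement if it lies far outside.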